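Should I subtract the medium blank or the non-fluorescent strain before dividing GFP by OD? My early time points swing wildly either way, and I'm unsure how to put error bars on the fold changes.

Use both, at different steps. Subtract the medium blank from both OD and fluorescence for every well, then divide. Next, subtract the fluorescence per OD of the non-fluorescent strain, processed the same way and taken at a similar OD. The blank removes signal from the medium and plate, while the strain corrects for autofluorescence, which scales with cell density.

The early swings are almost certainly from dividing by an OD close to zero, which no subtraction will fix. An error of 0.005 is 50% of a corrected OD of 0.01, but only 5% at 0.1. Set one cutoff for all samples, usually a corrected OD of 0.05 to 0.1, and drop the points below it. Average at least three blank wells at each time point. If swings persist at higher OD, look for bubbles, clumping or lid condensation. If you need those early points, use a low-fluorescence medium such as M9 in black, clear-bottom plates, or switch to flow cytometry.

For error bars, use at least three independent cultures from separate colonies, averaging technical wells first so each culture counts once. Take one value per culture at a fixed OD or over a narrow window. Calculate log2 of sample over its matched control for each replicate, then take the mean and a 95% confidence interval. With three replicates, that is the mean plus or minus 4.3 standard errors, falling to 2.6 with six, so extra cultures pay off. Raise 2 to the power of the mean and each limit to get the fold change and its asymmetric error bars, and plot the individual points on a log axis.

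If samples and controls aren't paired, use a Welch interval on the difference between their mean log values, which carries the control's uncertainty too. And if the control is barely above autofluorescence, the ratio will be unstable whatever you do, so report the corrected signals and give the fold change as a lower bound.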